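A drug sensitivity assay is meant to sort responsive cell lines from resistant ones. With inhibitors of the enzyme MTAP, a six-day assay catches fast responders but mislabels lines that succumb by day twelve, possibly after a spell of compensating with extra enzyme.

Implantation rescue in mice can also mislead. When deficient glands and weak progesterone responses delay the uterus, the signalling protein LIF arrives too soon if given on the standard day, and a treatable defect seems permanent.

Both procedures hold slow subjects to a pace set by others.

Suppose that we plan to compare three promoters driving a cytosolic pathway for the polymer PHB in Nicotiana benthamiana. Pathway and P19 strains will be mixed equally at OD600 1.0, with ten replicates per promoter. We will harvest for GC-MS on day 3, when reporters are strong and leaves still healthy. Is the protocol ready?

Its endpoint is justified by a fast readout, and a slower one may show nothing by then, however capable the system. Reporters are our equivalent of the six-day responder or normal uterus, and PHB is the straggler. We risk declaring all three promoters inactive.

Cytosolic PHB can be undetectable at days 3–5, probably because it is laid down slowly. Our leaves also lose expression over time, and waiting alone is untested, so revise the protocol as follows.

1. Mark the infiltrated areas on day 0, including pathway-free controls.
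2. Re-infiltrate them on day 5 with identical mixtures from fresh cultures.
3. On day 13, record damage, then weigh and freeze about 100 mg per sample.
4. Compare promoters only if the reference construct exceeds the controls and the quantification limit.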